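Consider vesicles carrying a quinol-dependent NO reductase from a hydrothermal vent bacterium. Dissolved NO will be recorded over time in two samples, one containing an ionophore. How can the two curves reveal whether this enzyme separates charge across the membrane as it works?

Each slope depends on the gradient, the NO concentration and any other ionophore effect. Uncoupled rate divided by coupled rate therefore isolates the gradient only when the other influences cancel.

Detergent removes the gradient, exposing side effects against untreated and solvent controls. There, on limited evidence, valinomycin slows one related enzyme and CCCP doesn't. Both stimulate it similarly in vesicles, leaving masking unestablished.

High NO doesn't cancel, because it clearly inhibits that reconstituted enzyme only when uncoupled.

Hence, choose an ionophore that spares your solubilised enzyme at working dose, and divide slopes at the same low NO concentration, where your rate peaks.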